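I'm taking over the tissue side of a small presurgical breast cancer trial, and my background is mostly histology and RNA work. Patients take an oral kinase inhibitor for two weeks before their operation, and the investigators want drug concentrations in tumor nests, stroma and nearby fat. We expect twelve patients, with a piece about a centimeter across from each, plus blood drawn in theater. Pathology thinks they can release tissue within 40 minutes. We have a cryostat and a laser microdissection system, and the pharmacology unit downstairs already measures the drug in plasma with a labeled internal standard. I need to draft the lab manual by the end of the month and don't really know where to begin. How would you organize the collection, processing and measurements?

Build the manual around a pilot on spare tissue, with pharmacology establishing recovery, 40-minute stability and sensitivity in spiked tumor and fat homogenates.

Record last dose, blood draw, devascularization and freezing times. Have pathology keep tissue cold and unfixed, then snap-freeze tumor and fat separately without embedding. Store both with the plasma at −80°C.

Cut 10 to 20 µm sections onto membrane slides at about −20°C. Promptly dissect nests and stroma unstained, guided by adjacent H&Es, because staining leaches drug. Start with 1 to 2 square millimeters per compartment in triplicate, checking every cap. Fat sections poorly, so extract weighed pieces.

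Add labeled standard at extraction, and report concentrations per volume (area times thickness) or weight, plus tissue-to-plasma ratios.

Microdissection may lose drug unequally between tissues, which spiked standards miss. Before comparing compartments, correct for recovery (microdissected over homogenate concentration) using each patient's tumor-rich and stroma-rich pieces. If these are inseparable, use one factor and flag that assumption. Reserve bulk tumor as a fallback.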